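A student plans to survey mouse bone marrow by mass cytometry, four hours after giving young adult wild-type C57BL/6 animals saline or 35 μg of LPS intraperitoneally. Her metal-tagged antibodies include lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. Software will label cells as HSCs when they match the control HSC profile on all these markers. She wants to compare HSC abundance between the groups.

Question 1. What will happen if the HSC label requires CD201?

Answer. Treated mice will seem short of HSCs. This challenge strongly lowers CD201 among Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells without changing their total, so fewer match the control profile. Detecting antibodies by metal tags does not avoid this, and a profile using CD201 without Sca-1 may suffer too.

Question 2. Does the unchanged total prove that every stem cell stayed?

Answer. No. Reduced expression on the same cells is the favoured explanation, but progenitors gaining Sca-1 could conceal some departures. Counting cannot settle that or rank the gates for accuracy, and measuring functional HSCs takes transplantation.

Question 3. How should she configure the analysis?

Answer. She should remove CD201 from the labelling rule and assign Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells identically in both groups. Their fraction of live single cells, multiplied by marrow cell yield, gives abundance. She should then tabulate CD201 signal, percentage positive and number positive within that population, next to its total.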